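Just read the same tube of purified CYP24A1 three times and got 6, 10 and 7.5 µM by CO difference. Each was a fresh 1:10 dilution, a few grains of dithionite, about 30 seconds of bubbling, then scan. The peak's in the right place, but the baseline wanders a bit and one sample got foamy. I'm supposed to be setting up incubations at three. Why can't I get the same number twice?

My best bet is the wandering baseline. Your diluted signal is only 0.055 to 0.09 absorbance units, so a 0.02 error shifts the answer by 2 µM. Uneven dithionite and foaming, which denatures P450, add scatter.

Overlay your scans. Different slopes suggest baseline trouble, while extra 420 nm signal suggests damage. Then try this:

- Spin the stock and make one 1:5 dilution for duplicates, in buffer with 20% glycerol and your usual detergent.
- Bubble CO gently, about one bubble per second, and record a settled baseline.
- Add equal volumes of fresh dithionite solution and rescan until the peak plateaus.
- Divide A450 minus A490 by 0.091 and multiply by five.

Agreement within 10% is fine. If time runs out, use 7.5 µM provisionally, save an aliquot and correct your rates afterwards.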